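An infrared probe on a cyclist's thigh reads muscle oxygen at two detector distances. The readings can match while both understate the fall during exercise, probably because both light paths include fat, whose oxygenation changes less.

Similarly, two antibody-based maps of where a protein sits on DNA can omit the same sites near gene starts, possibly because other machinery obstructs capture there. Genes under direct control then look indirectly controlled. In each case, the confirming measurement inherits the original's weakness.

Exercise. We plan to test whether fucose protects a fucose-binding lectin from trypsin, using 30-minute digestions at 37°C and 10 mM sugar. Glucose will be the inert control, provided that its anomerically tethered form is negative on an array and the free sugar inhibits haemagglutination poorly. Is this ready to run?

Solution. Glucose would qualify through two negatives, which count for little against a fault common to both. The assays correspond to the paired readings or maps, and the obscured site is a separate pocket enclosing the anomeric hydroxyl. Tethering blocks entry, and competition watches only the red-cell sites. Glucose bound there might also protect the lectin, making fucose's protection seem nonspecific.

The plan needs a direct solution measurement first, because a doubly negative sugar can rival the main ligand's affinity. By calorimetry, titrate 50 µM lectin with 20–50 mM fucose, glucose and other candidates, subtracting buffer blanks. Calculate occupancy at 10 mM as [sugar]/(Kd + [sugar]), and pick a control with negligible occupancy, confirming flat titrations at another temperature.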